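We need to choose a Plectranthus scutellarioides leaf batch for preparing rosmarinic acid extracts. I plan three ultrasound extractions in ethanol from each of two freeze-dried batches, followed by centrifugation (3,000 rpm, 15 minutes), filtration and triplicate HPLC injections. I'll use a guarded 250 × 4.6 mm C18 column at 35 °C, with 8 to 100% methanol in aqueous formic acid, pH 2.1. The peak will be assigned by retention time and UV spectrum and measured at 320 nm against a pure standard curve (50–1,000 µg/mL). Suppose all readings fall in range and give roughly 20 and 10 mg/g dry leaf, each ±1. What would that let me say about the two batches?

I'm calibrating a crude extract against a pure standard, so my first question is whether something else sits under the peak. Coleus contains other hydroxycinnamates and flavonoids that absorb at 320 nm, and a close relative could have a similar spectrum. However, rosmarinic acid is normally the dominant phenolic in this leaf, the acidic mobile phase keeps it largely un-ionised and well retained, and a broad gradient on a 250 mm column should separate most of its neighbours. To create the whole difference, an interferent would have to supply half the richer batch's peak while matching both its retention and its spectrum. A contribution of a few percent is believable, but half is not. UV detection also avoids the ion suppression that can make pure standards misleading in mass spectrometry, and all my readings fall within the curve.

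Next I wonder about recovery, since ultrasound may not extract everything and some liquid stays with the pellet. That could put both figures somewhat below the total content. To erase the gap, though, one batch would have to release its rosmarinic acid only half as efficiently as the other, which is unlikely for freeze-dried leaves of one species ground and treated alike. Since I'm choosing material for making extracts, the recoverable amount is the quantity I want anyway.

The 10 mg/g gap is far larger than the ±1 scatter, so I can say that the first batch yields about twice as much rosmarinic acid under this procedure, roughly 2% of dry leaf weight against 1%. I would choose that batch and expect to need about half as much leaf for the same amount of compound. The result describes these two batches and does not tell me why they differ.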